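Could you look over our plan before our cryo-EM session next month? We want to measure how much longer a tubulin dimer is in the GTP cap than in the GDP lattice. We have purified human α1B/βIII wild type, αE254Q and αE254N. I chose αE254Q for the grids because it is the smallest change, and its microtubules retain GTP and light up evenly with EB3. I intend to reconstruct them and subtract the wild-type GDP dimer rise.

Make αE254Q the minority component of your sample. Alone, it will probably give you about half the expansion you are after. Despite its even EB3 coat, it also assembles too readily, curves and often has 12 protofilaments.

Begin with 2 µM Q plus 8 µM N in 1 mM GTP. Before freezing, measure seeded growth across 5–30% Q at 10 µM total, alongside both pure mutants and wild type. Fit speed against Q fraction with a saturating exponential, and take the fraction that matches wild type with straight filaments and uniform EB3 binding. Check that nucleation and persistence length also resemble wild type, and verify the incorporated ratio by mass spectrometry.

Freeze in glycerol-free buffer and leave EB3 off, since it changes the lattice and hides the difference between samples. Confirm that 13-protofilament microtubules predominate, and reconstruct those without imposed symmetry. Expect a rise near 83.2 Å against 81.5 Å for GDP, or about 2% expansion. Present this as an estimate from a mimic, because no high-resolution native cap structure exists.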